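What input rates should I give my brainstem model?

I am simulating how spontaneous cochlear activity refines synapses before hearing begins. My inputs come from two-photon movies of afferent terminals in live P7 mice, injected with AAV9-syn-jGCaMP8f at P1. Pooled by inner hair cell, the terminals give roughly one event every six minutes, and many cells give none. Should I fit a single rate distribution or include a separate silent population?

Hold off on both fits. Your rate is about a tenth of what transgenic GCaMP6 would lead you to expect. Neonatal viral delivery probably leaves too little indicator in these tiny endings, so small transients sink into noise. Your model could end up pruning "silent" inputs that were merely dim.

Get the inputs from age-matched Snap25-GCaMP6s pups, or from NeuroD1-Cre with Cre-dependent GCaMP6f. Record at least five minutes per field, covering pillar and modiolar terminals. Compute ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence, and keep peaks above twice the trace's standard deviation and wider than 200 ms at half maximum. Pool each hair cell's terminals, merge peaks within one second, and divide by duration. Expect one or two events per minute.

Multiplying your existing rates by ten cannot restore event timing or identify truly silent cells. The expression explanation is also unproven, so plot your rates against resting brightness and noise to check it. Finally, transients are not single spikes, and even transgenics may miss some, so run the model across a range of firing rates.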